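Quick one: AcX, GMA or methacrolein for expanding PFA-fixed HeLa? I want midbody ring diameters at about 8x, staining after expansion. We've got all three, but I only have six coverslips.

I'd use methacrolein in a Magnify gel modified to 12% DMAA, 0.0001% bisacrylamide and 0.15% each of APS and TEMED. It preserves epitopes well for later staining, and the gel should reach about 8x in water.

Anchor separately in 0.1% methacrolein for 7 to 10 minutes at 37 °C, working in the hood, then wash promptly in PBS. Longer anchoring can restrict expansion of dense structures, though this timing is for centrioles and midbodies may differ. Polymerise for an hour at 37 °C in a humid chamber. Denature for 90 minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Wash out the SDS thoroughly, stain in PBS, then expand in water. MKLP1 or RacGAP1 marks the ring, and tubulin helps you find the bridges. Start at twice your usual antibody concentration, overnight.

Use one coverslip first and quarter the gel to compare antibodies and denaturation times. Stain a second without expansion and keep four in PBS at 4 °C. That unexpanded control matters because the dense midbody can expand less than the gel, and its ring, roughly 1 to 2 µm across, is measurable by confocal. Compare bridges at similar stages.

If corrected diameters come out small, denature a spare piece for longer, then try 3 and 20 minutes of anchoring on two spare coverslips. AcX, at 0.1 mg/ml overnight before gelation, is my fallback if protein retention is poor. I'd choose GMA mainly if you also wanted RNA.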